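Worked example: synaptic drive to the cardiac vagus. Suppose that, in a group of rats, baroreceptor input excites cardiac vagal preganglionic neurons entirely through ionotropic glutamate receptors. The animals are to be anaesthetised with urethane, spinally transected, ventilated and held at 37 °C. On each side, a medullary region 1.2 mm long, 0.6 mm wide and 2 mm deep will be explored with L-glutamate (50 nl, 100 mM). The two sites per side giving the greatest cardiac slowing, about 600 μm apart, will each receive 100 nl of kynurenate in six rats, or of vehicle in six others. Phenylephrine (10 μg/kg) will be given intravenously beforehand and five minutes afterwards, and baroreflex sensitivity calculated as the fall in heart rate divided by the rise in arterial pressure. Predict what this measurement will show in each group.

I'll start with what survives transection. Phenylephrine constricts vessels directly, and baroreceptor afferents, the medulla and the vagi remain connected. Assuming a cut above the cardiac sympathetic outflow, reflex slowing will be vagal. Resting pressure will be low, so I wonder whether it will reach the reflex threshold, but 10 μg/kg should raise it by roughly 50 mmHg or more, which ought to suffice.

My other concern is coverage, because cardiac vagal neurons form a column. With an extracellular fraction near 0.2, 100 nl reaches a radius of roughly 0.5 mm before further diffusion. Injections 600 μm apart should therefore overlap and span the mapped length, centred on the most effective sites on both sides. Outlying neurons could leave a small response, but would have to supply much of the bradycardia to hide the block. At a usual blocking concentration, in the tens of millimolar, kynurenate inhibits both NMDA and non-NMDA receptors and should still be active at five minutes.

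I therefore predict that baroreflex sensitivity will fall sharply, towards zero, after kynurenate: pressure will still rise, perhaps slightly more, but the heart will barely slow. Vehicle-treated rats should retain their bradycardia, with sensitivity close to its pre-injection value.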